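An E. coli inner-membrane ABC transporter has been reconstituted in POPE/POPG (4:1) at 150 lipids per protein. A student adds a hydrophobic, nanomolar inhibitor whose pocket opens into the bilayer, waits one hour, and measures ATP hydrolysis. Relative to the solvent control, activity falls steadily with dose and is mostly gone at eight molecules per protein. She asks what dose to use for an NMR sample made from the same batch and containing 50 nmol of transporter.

Inhibition follows pocket occupancy, which depends on how much compound enters the bilayer. Short, saturated lipids such as DMPC/DMPA can raise the required dose, possibly by limiting entry. Her membranes, however, are already native-like and respond at a low dose, so the titration applies directly.

With R inhibitors and L lipids per protein, complete uptake puts R inhibitors among R + L molecules. The maximum mole fraction is therefore 8/158, a modest 5%. Scaling at the same ratio gives 8 × 50 = 400 nmol of inhibitor. She should add that and proceed.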